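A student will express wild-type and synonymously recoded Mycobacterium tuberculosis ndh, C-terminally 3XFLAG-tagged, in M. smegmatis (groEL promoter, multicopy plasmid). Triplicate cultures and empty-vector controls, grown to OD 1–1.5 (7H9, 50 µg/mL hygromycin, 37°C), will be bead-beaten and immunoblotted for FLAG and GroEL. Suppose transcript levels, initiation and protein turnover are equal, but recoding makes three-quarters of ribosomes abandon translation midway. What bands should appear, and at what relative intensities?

An epitope-tag immunoblot is designed for completed proteins, and it relies on every species of interest carrying the tag. Here the tag is translated last. A ribosome that leaves midway through ndh releases an N-terminal fragment of roughly 25 kDa with no FLAG, which is invisible whether it persists or is degraded. Ribosomes that finish make the same protein from either gene, about 50 kDa of Ndh plus 3 kDa of tag. With transcript levels, initiation and turnover equal, the signal follows the fraction that finish.

The expression system could in principle add products of its own. Hygromycin disturbs translation, but the plasmid's resistance enzyme inactivates it by phosphorylation, and 50 µg/mL is routine selection for M. smegmatis. Residual interference severe enough to rival a 75% loss of ribosomes would be hard to reconcile with normal growth. Strong multicopy expression might produce some aggregation or faint tagged breakdown products, which the empty vector would not reveal. However, both constructs share the vector, protein sequence and turnover, so this is unlikely to create a prominent recoding-specific band or obscure a fourfold difference.

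The loading control also relies on GroEL staying constant, although it is a chaperone that truncated proteins could induce. Induction would exaggerate the normalized reduction, but GroEL is already very abundant, and one abortive product is unlikely to shift it much. A total-protein stain would confirm this.

The FLAG blot should therefore show one band at roughly 53 kDa for each construct, with wild-type and recoded intensities of about 100 to 25. No half-length band should appear, and the empty-vector lanes should have no specific FLAG signal. GroEL should run near 60 kDa at similar intensity in every lane. The blot will show the fourfold reduction, but cannot by itself identify abandoned translation as the cause.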